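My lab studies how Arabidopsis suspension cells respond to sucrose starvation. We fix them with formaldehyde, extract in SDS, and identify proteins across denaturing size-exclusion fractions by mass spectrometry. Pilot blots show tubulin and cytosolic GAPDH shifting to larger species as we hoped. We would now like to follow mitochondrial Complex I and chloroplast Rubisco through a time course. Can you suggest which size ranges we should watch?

Watch the whole range until you have tested fixation inside both organelles. Your pilot blots speak only for the cytosol. In SDS, a complex keeps its size only if its subunits are covalently tied together. In human cells, Complex I and the small mitoribosomal subunit can run mostly as monomers even after heavy fixation. That evidence is narrow and may not carry over to plants, so regard your Complex I as at risk and Rubisco as unknown.

Split a fed culture, and prepare one half natively and the other by your usual fixation. Keep the SDS extraction at or below 37 °C, and calibrate each separation in its own buffer. For several subunits of each target, calculate apparent peak mass divided by monomer mass. Correlated profiles are not enough, because monomers of similar size overlap.

If a target is assembled natively but gives ratios near one after fixation, it was probably poorly crosslinked. Follow that target with native extracts. Otherwise, you could mistake dissociation during preparation for an effect of starvation.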